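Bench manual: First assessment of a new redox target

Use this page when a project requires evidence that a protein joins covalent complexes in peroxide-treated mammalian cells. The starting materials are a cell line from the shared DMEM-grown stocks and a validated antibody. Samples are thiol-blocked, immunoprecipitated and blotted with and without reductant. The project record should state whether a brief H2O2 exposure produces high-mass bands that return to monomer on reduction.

1. Establish low-glucose (1 g/L) cultures ahead of time, because standard 4.5 g/L medium can cause false negatives, probably by supporting intracellular disulfide reduction. Determine the lead time by trying one night and several days.
2. Keep glucose low during exposure. Buffer treatment alone cannot be relied on to replace prior adaptation.
3. Blot treated and untreated cells from both glucose levels. Evidence for masking is thin, and some targets, including 2-Cys peroxiredoxins, oxidize readily in high glucose.
4. Record the concentration with your verdict, since it can determine the outcome.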